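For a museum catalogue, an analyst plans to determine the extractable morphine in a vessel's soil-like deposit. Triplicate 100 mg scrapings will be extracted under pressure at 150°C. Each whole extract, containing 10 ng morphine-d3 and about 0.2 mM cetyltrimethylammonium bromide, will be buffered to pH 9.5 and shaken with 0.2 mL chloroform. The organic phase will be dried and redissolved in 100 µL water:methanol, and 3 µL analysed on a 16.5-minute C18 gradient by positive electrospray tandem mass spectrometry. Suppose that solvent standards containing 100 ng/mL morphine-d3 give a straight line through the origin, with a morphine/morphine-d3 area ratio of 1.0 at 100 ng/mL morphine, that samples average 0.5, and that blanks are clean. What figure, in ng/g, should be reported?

The instrument responds to ions with the selected precursor and fragment masses at morphine's retention time, and the result depends on their signal relative to morphine-d3. Soil components or reagents could suppress or enhance ionisation considerably compared with solvent standards. To bias the result, however, they must affect the two forms differently. These have virtually identical chemistry and nearly coincide in retention, so any residual difference is likely to be a few per cent. Losses into the small chloroform volume cancel for the same reason.

The surfactant deserves a separate look, because it can enter chloroform as an ion pair and its cation, at m/z 284, has an isotope peak of roughly 2% at 286, morphine's nominal precursor mass. It is abundant enough for that to matter in a simple mass measurement. Here, however, it is retained far longer on C18 than polar morphine and fragments differently. Clean blanks carried through the procedure also argue against a contribution from it or from unlabelled morphine in the standard.

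A compound peculiar to the deposit would escape those blanks, but it would have to match morphine's retention time, precursor and fragments. That is unlikely, and the usual qualifier ion ratio would check it. A deposit without morphine should give a morphine-d3 peak with essentially nothing in the morphine channel, rather than a ratio of 0.5.

The calibration therefore applies directly. The 10 ng of internal standard in 100 µL corresponds to a nominal 100 ng/mL, matching the standards. A ratio of 0.5 means 50 ng/mL, or 5 ng of morphine in the whole extract, and the injection volume does not enter the calculation. Dividing by 0.100 g gives the figure to report, about 50 ng of extractable morphine per gram of deposit.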